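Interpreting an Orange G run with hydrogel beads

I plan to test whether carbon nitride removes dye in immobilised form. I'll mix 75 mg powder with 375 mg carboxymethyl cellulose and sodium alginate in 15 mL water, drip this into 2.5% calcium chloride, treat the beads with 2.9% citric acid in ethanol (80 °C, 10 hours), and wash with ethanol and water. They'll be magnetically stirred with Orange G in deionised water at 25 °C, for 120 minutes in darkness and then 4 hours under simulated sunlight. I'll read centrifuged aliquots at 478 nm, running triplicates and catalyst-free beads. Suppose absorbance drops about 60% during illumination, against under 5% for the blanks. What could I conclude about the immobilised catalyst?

The catalyst-free beads show that direct photolysis and uptake by the polymer together remove under 5% during illumination. The two dark hours allow for initial adsorption, which should be modest for an anionic dye on these carboxylate-rich beads. That leaves carbon nitride responsible for nearly all of the drop.

Might the work be done by particles that escaped during stirring? A substantial fraction of the powder would have to come loose to explain so large a loss. Here it is insoluble, embedded in five times its mass of polymer, gelled with calcium and further crosslinked with citric acid, and loose surface material has been washed off. Six hours in deionised water at 25 °C, with no phosphate or concentrated salt to displace calcium, should leave that network intact. Any traces shed would contribute little beside the catalyst retained.

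You could conclude that carbon nitride remains photocatalytically active in the beads, decolourising about 60% of the Orange G in four hours, at least 55 percentage points more than the blanks.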